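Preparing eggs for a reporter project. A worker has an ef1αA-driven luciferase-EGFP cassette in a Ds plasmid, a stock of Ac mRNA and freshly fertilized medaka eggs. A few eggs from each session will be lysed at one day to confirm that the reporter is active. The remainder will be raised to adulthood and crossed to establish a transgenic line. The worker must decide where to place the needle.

Inject into the cytoplasm of the one-cell embryo, following standard practice. Yolk delivery of an ef1αA Ds plasmid with Ac mRNA is preferable when the product is a day-old whole-egg lysate, where protein made outside the embryo contributes and activity can more than triple. These fish, however, are to be bred. The construct must enter cells that give rise to the germline, and material in medaka yolk reaches the embryo poorly. The lysates merely confirm function. Orient each cell toward the needle, inject, and rear embryos whose own tissues fluoresce.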